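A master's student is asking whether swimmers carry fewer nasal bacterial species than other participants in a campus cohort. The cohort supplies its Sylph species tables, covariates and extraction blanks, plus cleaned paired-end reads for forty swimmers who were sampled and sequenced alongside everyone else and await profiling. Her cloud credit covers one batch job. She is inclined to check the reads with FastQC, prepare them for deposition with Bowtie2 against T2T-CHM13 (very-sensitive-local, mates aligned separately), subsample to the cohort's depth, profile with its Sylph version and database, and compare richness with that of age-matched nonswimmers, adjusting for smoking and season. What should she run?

Lower richness in swimmers could reflect their noses or anything done only to their samples. Collection and sequencing are unlikely culprits because they were shared with the cohort. Matching the Sylph version, database and depth removes other obvious differences, the blanks help identify reagent species, and age, smoking and season are accounted for. FastQC changes no reads.

The Bowtie2 step is the exception. The reads are already cleaned, and the nonswimmers' tables were presumably built from reads in that same state. If the deposition filter feeds into profiling, only swimmers undergo a second, aggressive round of human read removal. Very sensitive local alignment can flag a bacterial read on a short human-like or low-complexity stretch, and aligning mates separately can either break pairs or give each pair two chances of being discarded. Sylph needs enough matching k-mers to report a species, so organisms near its detection limit could disappear. Subsampling afterward would equalize read counts without restoring the missing sequence.

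The size of this bias is uncertain and might be small. It could even run the other way, since removing leftover human reads before subsampling would give swimmers more bacterial reads at the same nominal depth. In either case, every swimmer and no comparator would have received the treatment, so no regression could separate it from swimming. Nor can she filter the nonswimmers to match, because she has only their tables.

Her batch job should therefore run FastQC, subsample the cleaned pairs exactly as supplied, and profile them with the cohort's Sylph version, database and settings. Bowtie2 belongs at the end of the same job, working on a separate copy used only for deposition. The matched, adjusted richness comparison can then proceed as she intended.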